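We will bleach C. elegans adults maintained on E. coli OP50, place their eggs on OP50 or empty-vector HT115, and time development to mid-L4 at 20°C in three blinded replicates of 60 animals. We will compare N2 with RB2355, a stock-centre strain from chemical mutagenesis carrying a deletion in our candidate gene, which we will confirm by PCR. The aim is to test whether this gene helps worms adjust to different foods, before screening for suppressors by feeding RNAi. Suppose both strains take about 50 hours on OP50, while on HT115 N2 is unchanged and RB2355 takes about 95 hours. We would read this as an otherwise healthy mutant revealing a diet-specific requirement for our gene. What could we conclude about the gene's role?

The measurement is the time a strain takes to reach mid-L4 on each food. A delay of 45 hours across three blinded replicates is far beyond plausible staging error. Bleach damage or general sickness should also appear on OP50, and a generally poor HT115 lawn should slow N2. Empty vector supplies no targeted knockdown. The result would therefore establish that RB2355 responds to diet differently from N2.

Assigning that difference to the candidate gene requires a further step. Chemical mutagenesis typically leaves hundreds of other variants, and no outcrossing is described. PCR confirms that the deletion is present, but says nothing about the rest of the genome.

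Normal growth on OP50 might seem to show that the background is harmless. However, a second mutation affecting nutrient use or tolerance of a bacterial product could be silent on OP50 and severe on HT115, exactly as proposed for the candidate. Both explanations predict all four developmental times. Further replicates cannot separate them, because every animal shares the same background.

This ambiguity would carry into the RNAi screen, which could yield convincing suppressors of a mutation in an entirely different gene. Outcrossing would help, but could retain linked variants. An independent allele tests the attribution more directly, and restoring the gene tests whether its loss is needed for the delay in this strain.

The supported conclusion is that RB2355 has an HT115-specific developmental delay, with the gene's role still unestablished. The screen should wait until a fresh deletion made in N2 reproduces the delay and a wild-type copy of the gene rescues it in RB2355.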